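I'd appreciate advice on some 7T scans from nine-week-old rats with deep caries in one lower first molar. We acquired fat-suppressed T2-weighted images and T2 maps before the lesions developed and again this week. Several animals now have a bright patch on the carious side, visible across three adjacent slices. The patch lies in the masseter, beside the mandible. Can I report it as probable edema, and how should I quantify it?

Bright patches like these arise when tissue gains water, which lengthens T2 and leaves more signal at the echo time. That reading becomes unreliable in the pulp horns of young rat molars, which are routinely bright without inflammation. Your patch is in muscle, which normally has fairly low, even signal, and it has appeared since baseline. Fat suppression also makes fat an unlikely explanation. You can report it as probable edema.

Outline the patch on every slice where it appears. Sum the areas and multiply by the slice spacing to obtain its volume. Transfer the outlines to the T2 maps, avoiding bone and visible vessels, and compare mean T2 with the same location at baseline and in the opposite masseter. A rise on the maps will confirm that the brightness is more than an effect of coil position.

Report volume and change in T2 per animal. If you also want to claim inflammatory cell infiltration, collect that part of the muscle for histology.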